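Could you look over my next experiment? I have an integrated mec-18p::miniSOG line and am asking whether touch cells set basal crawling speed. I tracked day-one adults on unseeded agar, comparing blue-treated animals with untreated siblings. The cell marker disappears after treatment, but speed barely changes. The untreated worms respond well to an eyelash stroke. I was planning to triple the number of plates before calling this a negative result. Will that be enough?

Spend those plates on transgene-free controls. Touch-cell miniSOG can slow worms that were never illuminated, even when they still respond to an eyelash, so both your groups could be impaired. Not every lab sees this, which is why your line needs testing.

1. Switch to hermaphrodites on food, since bare agar weakens the phenotype. Shield them from vibration, stray light and temperature shifts, wait 30 minutes, and record for 15.
2. Track carriers and background-matched noncarriers, both illuminated and dark. Add a mec-4 loss-of-function mutant to demonstrate detectable slowing.
3. Examine dark carriers minus dark noncarriers first, with confidence intervals accounting for plate and day.
4. Estimate added ablation as the illuminated-minus-dark difference in carriers, less that difference in noncarriers.

If dark carriers lag, your negative result is inconclusive. Try independent or lower-expression lines, since the insertion could be responsible. If only the mutant lags, the negative result is meaningful.

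Confirm with ACR1 and retinal under green versus red light, checking that strain's baseline and including controls without retinal and without expression.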